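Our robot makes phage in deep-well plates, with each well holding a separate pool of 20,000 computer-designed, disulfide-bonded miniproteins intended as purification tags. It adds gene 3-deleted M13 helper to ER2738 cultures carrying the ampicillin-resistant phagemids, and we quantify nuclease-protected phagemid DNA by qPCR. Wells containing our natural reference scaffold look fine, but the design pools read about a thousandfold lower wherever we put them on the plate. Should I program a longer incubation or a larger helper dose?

A pool's titer reflects cells sharing one medium, where particles released by one F-positive cell can enter another. ER2738 is F-positive, so harmful designs could spread within each well. Neither extra time nor extra helper closes that route.

Reinfection is only a candidate explanation, and your format needs its own check. Include wells containing equal amounts of reference and pool cultures. Output far below half the reference value points to suppression.

Then try F-negative production. Transform DH5alpha with kanamycin-resistant, gene 3-deleted helper DNA, make it electrocompetent, and electroporate each purified plasmid pool separately. Aim for at least 60,000 transformants per pool, which retains about 95% of evenly represented designs. After outgrowth, incubate overnight at 32°C with ampicillin at 50 µg/mL and kanamycin at 70 µg/mL. Run a non-baffled flask alongside, because plate aeration differs.

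Since qPCR does not measure infectivity, also titer on TG1, expecting 10^10 to 10^11 colony-forming units per mL from the flask. Sequence for design dropout and test display. Reserve F-positive cells for cloning, titering and recovery, and repackage from purified plasmid after every selection.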